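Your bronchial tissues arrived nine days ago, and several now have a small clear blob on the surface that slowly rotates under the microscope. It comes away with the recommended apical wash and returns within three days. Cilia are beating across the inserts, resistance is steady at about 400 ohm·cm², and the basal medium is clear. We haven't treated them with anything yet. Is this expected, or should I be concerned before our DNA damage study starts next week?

This is expected. The blob is almost certainly mucus being gathered and spun by coordinated cilia, often called a mucus hurricane. It builds up because an insert has nowhere to clear it to. With steady resistance around 400 ohm·cm² and clear medium, your tissues sound healthy, so go ahead next week.

Mucus can trap a test compound and make apical dosing uneven, so keep it consistent across the study:

1. Continue the recommended wash every two to three days, using warm buffer and aspirating at the wall without touching the tissue. If mucus clings, let the buffer sit for 10 to 15 minutes at 37°C.

2. Give every insert, including controls and those without a blob, its final wash at the same interval before dosing. About an hour beforehand leaves little mucus, while the day before is better if you want a more physiological barrier.

3. Record baseline resistance and ciliary beating at that wash, then randomise inserts across treatment groups. Remove the apical liquid afterwards to restore the air interface.

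4. Wash again just before harvest if you are dissociating for comets, since mucus makes cells clump.

If you have a spare insert, use it this week to rehearse the harvest and check that background DNA damage is low.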